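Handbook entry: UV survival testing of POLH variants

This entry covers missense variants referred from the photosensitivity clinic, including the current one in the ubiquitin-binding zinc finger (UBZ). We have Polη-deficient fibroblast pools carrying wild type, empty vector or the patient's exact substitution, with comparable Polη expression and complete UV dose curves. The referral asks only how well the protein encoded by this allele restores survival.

Use the standard three-way comparison. A UBZ substitution can mislead when it stands in for loss of ubiquitin binding, since it may also deplete Polη from chromatin and do more harm than removing the domain. That question calls for a nuclear-targeted truncation and fractionation. Here the substitution itself is under test, so every defect it causes belongs in the answer.

1. Normalize each curve to its own unirradiated wells, so that seeding differences do not appear as sensitivity.
2. Determine the dose leaving 37% survival for each pool, to put all three on one scale.
3. Calculate rescue lost from those doses as (wild type − variant)/(wild type − vector). Zero means full rescue and one means none.
4. Report the mean and uncertainty across independent experiments, because wells on one plate share errors.
5. Describe the result as the variant's effect in an ectopic expression assay, since that is what was measured. The referral needs no further constructs.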